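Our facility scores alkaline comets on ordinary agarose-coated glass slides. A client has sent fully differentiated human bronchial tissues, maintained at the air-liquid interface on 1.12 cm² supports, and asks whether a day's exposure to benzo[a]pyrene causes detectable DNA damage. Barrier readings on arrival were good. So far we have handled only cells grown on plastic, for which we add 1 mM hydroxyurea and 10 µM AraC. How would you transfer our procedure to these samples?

The most important change is to lower the inhibitors. Differentiated bronchial tissue develops background breaks at concentrations that monolayers tolerate. Those breaks arise before harvest, so they will crowd out a response on slides just as they do on a microwell chip. Omitting inhibitors altogether can also miss benzo[a]pyrene, because its repair intermediates reseal quickly.

Center a pilot on 0.25 mM hydroxyurea with 2.5 µM AraC, supplied basally for all 24 hours. Include zero, half, twice and four times that mixture. At every level, rinse away mucus and apply either vehicle or 85 µL of 7.5 µg/mL benzo[a]pyrene in buffered saline with 0.5% DMSO. Concentration times volume divided by area gives about 0.57 µg/cm².

Dissociate quickly, prepare your slides and record median tail DNA per tissue. Adopt a mixture that separates treated from vehicle tissues while preserving low background, viability and barrier resistance. These starting amounts come from limited CometChip work, and tail percentages vary with electrophoresis conditions, so judge background against your own inhibitor-free slides.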